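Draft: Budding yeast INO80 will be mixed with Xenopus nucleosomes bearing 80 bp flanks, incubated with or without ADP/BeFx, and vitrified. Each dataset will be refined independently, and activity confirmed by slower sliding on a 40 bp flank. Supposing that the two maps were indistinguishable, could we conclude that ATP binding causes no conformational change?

Comments: This would draw a general negative conclusion from a cross-species complex. A surrogate partner can leave a protein unable to show one response while preserving others.

Here the frog histones probably favor INO80's ground state. They support normal flank sensing, so your control would pass, but conceal the lobe closure and extra unwrapping that occur on yeast nucleosomes. You would be denying a real change. Because the outcome depends on histone species, revise as follows.

1. Limit any finding of no change to the Xenopus substrate.
2. Rebuild the nucleosomes with yeast H2A, H2B and H3. Xenopus H4 is a validated substitute.
3. Check sliding on identical DNA at 10°C, expecting about a 45-fold increase.
4. Image the matched complex with and without analog, comparing nucleotide occupancy, lobe closure and unwrapping before generalising about ATP binding.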